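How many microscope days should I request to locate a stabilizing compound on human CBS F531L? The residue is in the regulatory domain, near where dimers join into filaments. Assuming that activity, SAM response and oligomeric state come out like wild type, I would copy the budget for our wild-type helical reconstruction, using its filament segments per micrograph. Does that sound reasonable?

Your estimate depends on F531L forming filaments on grids, which those assays cannot establish. Another CBS variant, P422L, can pass all three and give only dimers with occasional tetramers when unliganded, likely because its dimers grip each other less well. Q526K keeps its unliganded filaments but precipitates with activator, so F531L could go either way.

Take a few cryo-EM micrographs of F531L and wild type in the same buffer, at the same concentration and under your intended collection conditions. Include compound and vehicle samples, plus SAM if you will use it, and look for precipitation.

If compound-treated F531L shows filaments, estimate segment yield from those images. If only wild type does, a tracer will miss your protein. Begin instead with dimer-sized blobs, a box 1.5–2 times the dimer's longest axis, a bigger pick for pairs and no helical symmetry.

Then calculate hours as target particle count divided by the product of usable particles per micrograph and micrographs per hour. Request a short screening slot now, and size the main booking from the variant's own yield.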